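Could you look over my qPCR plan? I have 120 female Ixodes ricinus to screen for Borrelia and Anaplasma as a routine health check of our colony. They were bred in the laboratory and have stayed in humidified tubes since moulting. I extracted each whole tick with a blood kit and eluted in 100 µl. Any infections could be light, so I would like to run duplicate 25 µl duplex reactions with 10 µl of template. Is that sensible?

Yes, go ahead with 10 µl. Large volumes become risky when ticks have been removed from a host. Even flat ones can then yield extracts in which a target fails completely, and the remedy is about 2 µl of template, validated by spiking dozens of extracts. Your females are laboratory-bred and have not attached as adults, and such ticks can be expected to amplify normally.

Run your duplicates with extraction blanks, no-template controls and positive controls for both targets. Report the number positive for each organism out of 120, with a confidence interval.

Cutting the volume would only cost you sensitivity. Detection probability is at best 1 − exp(−Nv/V), where N is the number of copies in the eluate, V its volume and v the total volume tested. For a tick yielding 20 copies, your duplicates give about 98%, whereas 2 µl duplicates would give about 55%.

Experience with tick extracts varies between laboratories, so check your chemistry by including a few extracts spiked with both targets beside a spike-only well.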